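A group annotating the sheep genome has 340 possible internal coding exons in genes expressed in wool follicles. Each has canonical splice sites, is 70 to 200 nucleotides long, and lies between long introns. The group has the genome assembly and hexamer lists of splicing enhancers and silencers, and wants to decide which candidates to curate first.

**1. Two candidates each have 10% silencer coverage. Are they equally convincing?**

They need not be. Real exons tend to be poorer in silencers and richer in enhancers than their neighboring introns, whereas most pseudo-exons resemble their surroundings. Counting inside the candidate misses this difference, especially for silencers.

**2. What should the group calculate?**

For each list, find the fraction of sense-strand positions covered by motifs in the exon, De, omitting 3 nucleotides at each end. Find Di likewise from 100 intronic nucleotides per side, pooled, after skipping 20 upstream and 6 downstream. Calculate (De − Di) / max(De, Di). If the two candidates have flank silencer coverages of 20% and 10%, they score −0.5 and zero, favoring the first. For enhancers, positive scores are favorable.

**3. Can this be trusted in sheep?**

The evidence comes from human exons, so the group should check that it separates known sheep exons from repeat-free pseudo-exons with good splice sites, and choose cutoffs by cross-validation.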